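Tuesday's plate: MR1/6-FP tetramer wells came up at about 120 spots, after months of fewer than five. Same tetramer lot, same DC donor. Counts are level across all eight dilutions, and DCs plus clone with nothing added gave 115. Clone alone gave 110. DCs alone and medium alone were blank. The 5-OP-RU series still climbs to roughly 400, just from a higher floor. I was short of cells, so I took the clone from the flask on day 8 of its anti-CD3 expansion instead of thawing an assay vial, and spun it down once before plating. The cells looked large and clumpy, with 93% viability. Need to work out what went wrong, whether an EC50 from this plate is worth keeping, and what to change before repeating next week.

The clone was almost certainly still activated from its anti-CD3 expansion. It gave 110 spots alone, accounting for essentially the whole floor, and large, clumpy, viable cells on day 8 are typical blasts. The flat 6-FP series and blank DC wells clear the tetramer and DCs. A single spin may also have carried over IFN-γ, but that causes haze rather than discrete spots.

I'd keep the EC50 as a rough guide, fitted with a free baseline, but leave it out of pooled results and donor comparisons. Recent activation can change TCR levels and antigen sensitivity, which subtracting background won't correct.

For next week:

1. Go back to an assay vial, with your usual thaw and rest.
2. If you must use the flask, wait until day 14 or later, when the cells are smaller and less clumpy, and rest them overnight without IL-2.
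3. Wash two or three times before plating.
4. Run a small test first with clone alone and DCs plus clone with and without top-dose 5-OP-RU. Proceed if the negatives are back around five spots and the positive is strong. Otherwise, give them a few more days in low IL-2.

Once this expansion has settled, freeze the surplus as assay vials and compare one against the old batch so you aren't caught short again.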